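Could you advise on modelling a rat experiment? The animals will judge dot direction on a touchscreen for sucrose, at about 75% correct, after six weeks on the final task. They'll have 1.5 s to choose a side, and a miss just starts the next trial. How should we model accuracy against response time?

Six weeks gives them plenty of opportunity to learn how long the offer lasts. A decision maker with that knowledge may trade certainty for getting an answer in. If your rats do, a constant-threshold model will overpredict late accuracy, or misattribute the errors to variable perception.

In practised humans, even unpenalized windows can produce very few misses and a gradual drop to about chance at the deadline, easy stimuli included, probably because the evidence requirement shrinks. Human findings are themselves mixed, so treat it as a possibility to test in rats.

Count misses per animal, fit a piecewise logistic curve to trial accuracy, and read it at 1.5 s. Look for steep decline, a near-chance endpoint and rare misses together. Then compare fixed and collapsing bounds, both with drift variability, requiring the winner to predict misses and late accuracy.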